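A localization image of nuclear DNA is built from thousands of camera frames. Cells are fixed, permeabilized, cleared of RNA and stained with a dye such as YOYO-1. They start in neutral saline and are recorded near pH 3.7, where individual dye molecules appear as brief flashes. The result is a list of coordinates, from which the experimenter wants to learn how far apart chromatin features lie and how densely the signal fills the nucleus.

Begin with what a coordinate represents. Acid darkens most of the dye, and flashes probably arise as the helix locally melts and reforms. Each flash marks where DNA sits during recording, so any earlier deformation enters the data.

Let V be the nuclear volume in PBS and f the fraction remaining in acid. With N localizations, the density during recording is N/(fV). If contraction is uniform, lengths scale by the cube root of f.

Osmotic reasoning predicts f above 1 in acidified water, and fixation suggests f equal to 1. In fact, a sudden move to pH 3.6 gives f near 0.6 within ten minutes, for reasons not established. Density becomes N/(0.6V), about 1.7 times N/V, and lengths fall about 16%. Rescaling need not restore fine structure, and it cannot undo the accompanying high background, sparse localizations and rapid bleaching.

We therefore need f near 1 at the outset. Reaching a similar pH slowly distorts far less, which calls for a slow acid source on the sample. Glucose oxidase supplies one by consuming oxygen and generating gluconic acid. The procedure follows.

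1. Stain with about 12 nM YOYO-1 for 45–60 minutes to reach the nuclear center, and wash.
2. Seal in PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Mix it fresh, since aged buffer is already acidic. Pyranose oxidase will not acidify it.
3. Follow pH in a duplicate for three to five hours, until it approaches 3.7.
4. Record at 1–2 kW/cm² near 490 nm once fluorescence is about 20% of its starting value and flashes are isolated.

Finally, measure f from confocal stacks of the same nuclei before and after, although these cannot verify the finest scales. The value 0.6 has thin support, from one formaldehyde-fixed human line, and does not apply to slow acidification, neutral buffers or live cells.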